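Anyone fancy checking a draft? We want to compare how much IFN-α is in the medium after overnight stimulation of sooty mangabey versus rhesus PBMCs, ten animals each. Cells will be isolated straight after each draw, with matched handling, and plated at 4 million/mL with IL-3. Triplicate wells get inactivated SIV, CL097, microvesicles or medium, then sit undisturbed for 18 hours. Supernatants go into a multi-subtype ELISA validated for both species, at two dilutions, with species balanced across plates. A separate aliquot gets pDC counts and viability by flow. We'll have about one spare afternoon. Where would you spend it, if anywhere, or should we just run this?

The quantity wanted here is the IFN-α present in the medium at 18 hours, and the ELISA measures that directly. Cells will consume some interferon overnight, and the two species could differ in when they secrete it. That would matter for a claim about production rates, but uptake and timing are legitimately part of what determines the amount left in the medium, so a time course would answer a different question.

Could the assay manufacture a species difference? My first suspicion would be antibodies that recognise rhesus interferon better than mangabey interferon, or that miss a dominant subtype. A multi-subtype kit validated in both species addresses that about as well as is practical, and an afternoon of spiking would add little. Strong responses could exceed the standard curve, but two dilutions provide room and would expose nonlinearity. Balancing species across plates keeps plate variation from masquerading as biology.

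The cells are the other plausible source of trouble. Plasmacytoid dendritic cells make most of this response and tolerate delays poorly, so unequal handling could easily make one species look weak. Immediate, matched isolation removes that route, and IL-3 supports their survival overnight. One species might simply have fewer of them, which the flow aliquot will show, along with any poor starting viability. Four million cells per mL is fairly dense, but reasonable for a single night, and leaving the wells undisturbed avoids changes in volume from repeated sampling.

As for the stimuli, microvesicles account for cellular material accompanying the virus preparation, medium gives the baseline, and CL097 shows whether the cells can respond through TLR7/8 without needing to take up virions. A weak SIV response would therefore be interpretable. Ten animals per species could miss a subtle difference, but that is a limit on precision which the confidence interval will display, and no afternoon at the bench would alter it.

I can't find a likely failure that the design leaves open and that extra work would close. Keep the afternoon and run it as drafted.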